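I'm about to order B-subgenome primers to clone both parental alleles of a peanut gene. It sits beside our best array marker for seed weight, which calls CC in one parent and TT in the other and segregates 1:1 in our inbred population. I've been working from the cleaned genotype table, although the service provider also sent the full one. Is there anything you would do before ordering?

Yes, check that there are two alleles to clone. In allotetraploid peanut, one parent could lack that B segment, with its tidy call apparently coming from the A homoeologue. Sort the full table by position and look for neighbouring probes that fail together in one parent and the same half of the progeny. Then order primers that bind both subgenomes around distinguishing bases, and sequence each parent's product. Mixed peaks there indicate both copies, whereas pure A peaks suggest B is gone. B-specific primers would leave you with an ambiguous empty lane.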